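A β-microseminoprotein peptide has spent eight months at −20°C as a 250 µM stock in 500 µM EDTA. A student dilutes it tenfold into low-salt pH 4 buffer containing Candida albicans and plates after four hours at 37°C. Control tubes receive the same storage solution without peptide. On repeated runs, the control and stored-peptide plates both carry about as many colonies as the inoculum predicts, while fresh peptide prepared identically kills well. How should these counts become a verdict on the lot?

A quick verdict of "inactive" can condemn good β-microseminoprotein peptide when it has been stored and tested without a chelator. Following the cells from tube to plate shows whether that applies here.

Suppose N cells enter a tube, a fraction s survives the vehicle, and a fraction p is plated. The expected control count is C = Nsp. If the peptide kills a fraction k of the remaining cells, the treated count is T = Nsp(1 − k). Dividing gives:

Percent killing = 100 × (1 − T/C).

The value of k reflects only peptide that is both intact and uninhibited. Storage can lower it reversibly, probably through trace calcium binding, which is why a failing lot normally needs retesting with equimolar EDTA against EDTA alone.

This stock, however, already delivers 50 µM EDTA with 25 µM peptide, the twofold excess one would try last. The vehicle control contains the same EDTA and grows normally, and fresh peptide confirms that the assay works. Apply the formula to the existing counts. With T repeatedly close to C, the lot is inactive and should be replaced.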